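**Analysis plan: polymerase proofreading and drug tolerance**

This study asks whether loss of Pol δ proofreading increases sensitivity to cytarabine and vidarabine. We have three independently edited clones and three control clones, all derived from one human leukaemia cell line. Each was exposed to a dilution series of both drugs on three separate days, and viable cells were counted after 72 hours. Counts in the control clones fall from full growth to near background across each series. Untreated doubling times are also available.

We will use a standard dose-response comparison. Drug activation would need attention first in budding yeast, which carries out the initial phosphorylation of these compounds poorly and can be sensitised with human adenosine kinase and deoxycytidine kinase. Our cells are human, have their own kinases and already respond to both drugs. They need no further engineering.

1. We will divide each count by the vehicle count for the same clone and day.
2. We will fit a four-parameter logistic curve for each clone, drug and day, and inspect the residuals.
3. We will average log IC50 across days within each clone, treating the clone as the independent unit.
4. We will subtract the mutant mean from the control mean and back-transform the difference, reporting fold sensitisation with a 95% confidence interval.
5. If doubling times differ appreciably, we will repeat the analysis with a growth-rate correction.

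A consistently lower IC50 in the edited clones will be read as evidence that proofreading helps these cells tolerate the drug.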